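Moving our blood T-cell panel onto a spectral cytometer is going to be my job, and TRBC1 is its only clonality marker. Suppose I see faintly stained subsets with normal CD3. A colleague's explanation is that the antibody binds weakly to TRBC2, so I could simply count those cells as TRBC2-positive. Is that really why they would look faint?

That explanation is only a possibility, as the mechanism is unknown. TRBC1-only staining can create false dim subsets in benign and neoplastic samples, so I should guard against them on this instrument too, and infer neither isoform nor clonality from faintness.

I'll include TRBC2, titrate until normal cells separate cleanly, gate on other antigens and look for one isoform exceeding 85%. Meanwhile, unless an expert sees a single peak across a distinct, independently gated population, I'll mark faint subsets indeterminate pending another clonality assay.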